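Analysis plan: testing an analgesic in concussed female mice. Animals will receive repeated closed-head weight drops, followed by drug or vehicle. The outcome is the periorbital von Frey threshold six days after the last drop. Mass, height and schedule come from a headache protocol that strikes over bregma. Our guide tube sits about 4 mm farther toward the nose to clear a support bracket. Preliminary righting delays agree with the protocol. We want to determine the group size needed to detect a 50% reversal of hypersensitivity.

The guide tube's forward offset may leave the drug nothing to reverse. In male mice injured with CHIMERA, moving the impact about 5 mm forward of bregma can remove most of the threshold drop while preserving the righting delay. Our righting data therefore show loss of consciousness, but cannot justify borrowing the protocol's effect size. Support for this site dependence is narrow, and it needs checking in females and with weight drop.

Before any dosing, we will take these steps.

1. We will move the bracket so that bregma can be reached, and verify contact with an inked weight.
2. We will randomize pilot animals to sham, bregma or forward impacts, holding mass and height constant.
3. We will fit threshold = sham mean + site effect, and report the direct contrast between sites with a 95% confidence interval.
4. We will use bregma if it yields clear allodynia, and power the drug comparison to detect half of the deficit measured there.

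If forward impacts leave thresholds unchanged, we will not respond by raising the drop height. The bregma group is our intended positive control for both injury and assay.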